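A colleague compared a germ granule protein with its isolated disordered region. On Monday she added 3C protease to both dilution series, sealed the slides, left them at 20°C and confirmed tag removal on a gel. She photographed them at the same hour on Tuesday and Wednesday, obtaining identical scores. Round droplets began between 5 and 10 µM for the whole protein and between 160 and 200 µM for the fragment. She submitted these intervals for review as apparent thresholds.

Her intervals can stand. The concern with a weakly interacting fragment is that it may remain clear for half a day after cleavage, so scoring within an hour or two can overstate its threshold. Her first observation, however, came at 24 hours, and another day changed nothing. Both constructs were sealed and read on the same schedule, so the delay has already been allowed for. She should report the brackets as planned, together with the buffer, temperature and incubation times. No longer incubation is needed.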